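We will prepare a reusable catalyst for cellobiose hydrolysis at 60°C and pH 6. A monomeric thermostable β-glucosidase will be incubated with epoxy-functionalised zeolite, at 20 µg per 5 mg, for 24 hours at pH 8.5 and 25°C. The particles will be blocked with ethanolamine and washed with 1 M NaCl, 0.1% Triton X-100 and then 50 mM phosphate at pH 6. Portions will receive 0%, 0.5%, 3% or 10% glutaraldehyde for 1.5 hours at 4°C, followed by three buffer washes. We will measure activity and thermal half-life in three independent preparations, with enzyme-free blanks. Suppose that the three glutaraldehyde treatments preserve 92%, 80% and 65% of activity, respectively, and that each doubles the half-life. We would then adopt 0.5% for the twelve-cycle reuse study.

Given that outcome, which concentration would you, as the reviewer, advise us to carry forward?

The enzyme should already be covalently attached before it meets glutaraldehyde. A day at pH 8.5 allows its amino groups to react with the epoxides, and the salt and detergent washes should remove most of what is merely adsorbed. This matters because a strong glutaraldehyde treatment can be justified when loosely held protein would otherwise leak away over repeated cycles. Here there is little reason to expect a hidden advantage of that kind at 3% or 10%. Nor are there subunits to tie together, since the enzyme is monomeric.

The loading is also modest, at no more than 4 mg per gram of support, so extensive bridging between neighbouring enzymes may be limited. That does not make the stabilisation suspect. Links within a single molecule, or modification of its surface lysines, could slow unfolding. A limited number of useful sites would plausibly be occupied at a low concentration, with further reagent mainly damaging the enzyme. The proposed results fit that explanation, although the choice does not depend on proving it.

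I considered whether the longer half-life could reflect the destruction of a fragile fraction, leaving only the sturdier molecules to be measured. That is an unlikely explanation at 0.5%, where just 8% of the activity is lost. Signal from the support or residual reagent is addressed by the washes and enzyme-free blanks, while three independent preparations guard against one fortunate batch. The 0% portion separates the benefit of glutaraldehyde from that of immobilisation itself.

The remaining comparison is straightforward. Assuming roughly first-order inactivation, lifetime output scales with starting activity multiplied by half-life. Relative to the untreated catalyst, that gives about 1.84 for 0.5%, 1.60 for 3% and 1.30 for 10%. Because the treated preparations decay at the same rate, the higher concentrations would not be expected to catch up. Whether the benefit survives repeated recovery and washing is what the reuse study will establish.

Given that outcome, I would confidently advise carrying 0.5% forward into the twelve cycles as proposed.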